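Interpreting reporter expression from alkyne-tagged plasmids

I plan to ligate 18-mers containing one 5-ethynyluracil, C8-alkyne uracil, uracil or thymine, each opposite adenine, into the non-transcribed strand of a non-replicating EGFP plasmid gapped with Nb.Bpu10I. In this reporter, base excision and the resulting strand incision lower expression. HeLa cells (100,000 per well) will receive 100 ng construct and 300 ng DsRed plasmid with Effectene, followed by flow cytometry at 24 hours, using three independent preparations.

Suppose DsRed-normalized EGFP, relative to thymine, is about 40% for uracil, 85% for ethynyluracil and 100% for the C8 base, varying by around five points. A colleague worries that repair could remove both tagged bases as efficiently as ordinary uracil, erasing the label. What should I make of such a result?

I first ask what efficient removal would look like. Uracil supplies the answer: in the same position, opposite the same base, it costs 60 points of expression. If the tagged bases were excised as readily, they would leave the same abasic site, undergo the same incision and also read near 40%. Instead, ethynyluracil loses 15 points and the C8 base loses none. With scatter of about five points, both gaps from uracil are far too large to be noise.

Could a tag disappear without lowering expression? The plasmid does not replicate, so copying cannot dilute it, and placement in the non-transcribed strand avoids direct polymerase blockage and transcription-coupled repair. Another pathway, such as global nucleotide excision repair, might remove some label with little effect on the signal. That limits claims of complete retention, but nothing here suggests it rivals uracil excision.

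I would conclude that the result argues against the colleague's worry. Ethynyluracil probably undergoes modest processing, with about a quarter of uracil's effect on expression, while the C8 base shows no detectable excision in HeLa cells over 24 hours. I would not convert these values into percentages of label remaining, which would require measuring the alkyne in recovered plasmid.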